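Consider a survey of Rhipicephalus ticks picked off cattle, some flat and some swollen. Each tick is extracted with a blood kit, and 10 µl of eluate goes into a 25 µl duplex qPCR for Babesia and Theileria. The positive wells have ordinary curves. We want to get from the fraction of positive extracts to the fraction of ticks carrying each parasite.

A positive requires both template and a working reaction, so apparent prevalence equals detectable prevalence times (1 − f), where f is the fraction of infected extracts that fail. Host-collected ticks, even flat and kit-purified, can silence either target completely, so normal Cq values cannot reveal f. Less extract lowers f, so retest negatives at 2 µl. Validate that volume by spiking both targets into 40–50 negative extracts and counting failures per target, going lower if any occur. Zero failures bounds their rate near 3/n. Evidence from Ixodes is mixed, so check your species.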